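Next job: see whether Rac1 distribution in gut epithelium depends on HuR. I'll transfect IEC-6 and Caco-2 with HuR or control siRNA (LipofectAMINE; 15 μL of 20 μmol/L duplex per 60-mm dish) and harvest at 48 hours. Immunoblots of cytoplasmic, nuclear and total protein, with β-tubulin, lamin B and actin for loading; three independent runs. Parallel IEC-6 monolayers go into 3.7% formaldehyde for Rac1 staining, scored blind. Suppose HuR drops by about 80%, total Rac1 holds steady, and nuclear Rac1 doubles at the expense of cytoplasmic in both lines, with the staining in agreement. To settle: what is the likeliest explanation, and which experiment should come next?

The dose is 300 pmol of duplex, or roughly 60 to 100 nM in 3 to 5 mL of medium. That is generous but conventional. Lipid injury or competition for Argonaute could disturb cells, but the control receives the same load. Toxicity would have to be specific to the HuR duplex and widespread. For example, if only 5% of cells were dying, each would need about twenty times its usual nuclear Rac1 to double the average. Staining would show a few bright, damaged cells, so a general shift across intact monolayers argues against this.

A sequence-specific off-target effect is harder to exclude, because two lines given the same duplex share its seed sequence. Agreement between rat and human cells makes this less likely, since many seed sites are not conserved.

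The amounts and timing are consistent with redistribution. If roughly 10 to 20% of Rac1 starts in the nucleus, doubling it lowers the cytoplasmic pool by only 11 to 25%, with no change in total. Shuttling takes minutes to hours, whereas 48 hours allows HuR to fall and proteins made from its target mRNAs to follow. Agreement with fixed-cell staining also makes a fractionation artefact unlikely.

The likeliest explanation is that HuR indirectly keeps Rac1 out of the nucleus, by supporting the stability or translation of an mRNA encoding an export or cytoplasmic retention factor. Nucleophosmin, which can escort Rac1 out of the nucleus, and RhoGDI are reasonable candidates. The next experiment should be a rescue with siRNA-resistant HuR, alongside a second duplex, with those candidates blotted in the same lysates. For any candidate that falls and recovers with HuR, test its mRNA by HuR immunoprecipitation and qPCR, then ask whether restoring that protein alone returns Rac1 to the cytoplasm.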